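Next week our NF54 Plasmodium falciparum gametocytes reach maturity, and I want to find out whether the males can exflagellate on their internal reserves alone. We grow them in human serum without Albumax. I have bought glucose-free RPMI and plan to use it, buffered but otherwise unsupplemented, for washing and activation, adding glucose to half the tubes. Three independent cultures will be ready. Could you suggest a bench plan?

Add 0.1% human serum to both arms, including their washes. Your unsupplemented medium would make exflagellation unpredictable even in the glucose tubes. The customary 10% would supply enough glucose to hide any dependence, whereas 0.1% adds roughly 5 µM, a twentieth of the half-maximal requirement.

1. Mix 20 µL serum into 20 mL of medium, halve it, and supplement one half with 2 g/L glucose.
2. Perform three rapid, equally timed washes in the corresponding medium at 37°C. Leaving 5% each time carries over only about 1.4 µM from an 11.1 mM culture.
3. Activate at room temperature with 100 µM xanthurenic acid. Give one deprived aliquot glucose now to check for washing injury.
4. After 20 minutes, score exflagellation centres, ignoring mere rounding, relative to a same-culture control with glucose and 10% serum.

The evidence for 0.1% is narrow, so also titrate your serum from 10% to zero in all three cultures. Use a level that consistently matches the control with glucose and gives no centres without it.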